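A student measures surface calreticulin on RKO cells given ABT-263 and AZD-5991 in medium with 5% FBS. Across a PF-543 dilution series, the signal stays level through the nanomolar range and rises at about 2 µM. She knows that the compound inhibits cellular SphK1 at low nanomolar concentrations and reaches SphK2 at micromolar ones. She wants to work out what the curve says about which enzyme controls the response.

Suppose enhancement requires sphingosine-1-phosphate (S1P) to fall below a threshold. Schematically, available S1P = SphK1 output + SphK2 output + serum supply. Nanomolar PF-543 removes only the first term, so serum could hold the total above threshold. Her curve therefore cannot establish SphK2 involvement.

She should minimize the third term by rinsing and treating in 5% delipidated FBS, with ordinary FBS alongside. Using submaximal mimetics, she calculates signal with 100 nM PF-543 ÷ signal without it. A ratio above one after delipidation supports SphK1 inhibition sufficing there. This model is unproven, and restoring albumin-bound S1P tests it.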